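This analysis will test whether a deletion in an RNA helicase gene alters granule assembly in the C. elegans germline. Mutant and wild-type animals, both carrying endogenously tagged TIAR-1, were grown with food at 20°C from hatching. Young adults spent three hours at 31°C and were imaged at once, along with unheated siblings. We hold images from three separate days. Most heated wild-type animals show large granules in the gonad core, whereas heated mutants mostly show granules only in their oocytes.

Empty cores beside responsive oocytes can result from rearing at 24°C, which nearly eliminates large core granules even in wild-type worms. Both strains here grew at 20°C, so that explanation does not apply, and the standard comparison will proceed. A scorer blind to genotype will classify each core as having large, small or no granules, ignoring perinuclear P granules. We will compare the proportion with large granules between genotypes, accounting for experimental day, and report a confidence interval. A consistent reduction will be interpreted as a phenotype of the mutant strain.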